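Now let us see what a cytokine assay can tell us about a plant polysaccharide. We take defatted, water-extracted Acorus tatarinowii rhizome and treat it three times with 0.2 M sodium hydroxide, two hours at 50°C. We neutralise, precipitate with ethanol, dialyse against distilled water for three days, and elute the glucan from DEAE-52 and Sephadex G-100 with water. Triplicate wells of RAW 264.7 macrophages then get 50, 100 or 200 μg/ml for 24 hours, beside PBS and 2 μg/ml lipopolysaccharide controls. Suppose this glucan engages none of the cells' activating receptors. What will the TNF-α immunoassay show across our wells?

Let's imagine we got a convincing, dose-dependent rise in TNF-α from this inactive glucan, with PBS low and lipopolysaccharide high. Working backwards, we would suspect endotoxin carried in the sample, which neither control can see. These cells respond at roughly 0.1–1 ng/ml, so at 200 μg/ml we would need only about 0.5–5 ng per milligram of glucan.

Could that survive from the rhizome? We have applied 0.2 M sodium hydroxide at 50°C for six hours in total. That strips the ester-linked fatty acids that lipid A needs for activity, and it also damages bacterial lipopeptides. We then use DEAE, which retains negatively charged endotoxin while neutral glucan comes through in water. Together these steps make carryover from the plant unlikely.

Could it enter later? Three days of dialysis offers an opportunity, but that also comes before DEAE. The less protected steps are the final Sephadex column, its water and the collection vessels. As a rough estimate, 50 ml of clean water at 0.025 ng/ml, dried down with 20 mg of glucan, would put about 0.01 ng/ml in our top wells, below the likely response threshold. We would need around ten to a hundred times more. A neglected column or stale water could supply that, but it would be a handling failure, and nothing here points to one. Endotoxin-free water and a spike-controlled endotoxin test on the final material would cover it.

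So we expect TNF-α to stay near the low PBS baseline at 50, 100 and 200 μg/ml, with no meaningful dose trend, while the 2 μg/ml lipopolysaccharide wells show a large rise, probably into the nanograms per millilitre range.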